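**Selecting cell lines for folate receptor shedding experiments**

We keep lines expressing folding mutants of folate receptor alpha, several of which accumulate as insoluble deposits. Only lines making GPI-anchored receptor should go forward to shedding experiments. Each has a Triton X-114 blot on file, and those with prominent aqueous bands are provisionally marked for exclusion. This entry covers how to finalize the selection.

1. Suspend the exclusions. Aggregation can keep anchored receptor aqueous, probably by covering its lipid, so the filed blots could eliminate suitable lines.
2. Bring fresh Triton X-114 lysate to 3 M guanidine hydrochloride for 45 minutes before any partitioning. Doing this later misses the aqueous pool.
3. Dilute to about 0.5 M with Triton-containing buffer, warm to 37°C, spin and draw off the entire aqueous layer. Dilution alone leaves enough guanidine to stop the anchor-cleaving enzyme PIPLC.
4. Add eleven volumes of 0.1% Triton X-114 in PBS to the detergent layer and clear it on ice. Guanidine is now near 0.04 M, which should permit digestion.
5. Incubate paired samples with and without 8 U PIPLC for 2.5 hours at room temperature, then partition and blot. Advance lines that lose detergent signal with enzyme, since aqueous gains show poorly on PVDF.
6. Before rejecting a line, verify cleavage of an endogenous anchored protein, because these conditions are only starting points. Do not rank lines by percentage anchored, as the test is qualitative.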